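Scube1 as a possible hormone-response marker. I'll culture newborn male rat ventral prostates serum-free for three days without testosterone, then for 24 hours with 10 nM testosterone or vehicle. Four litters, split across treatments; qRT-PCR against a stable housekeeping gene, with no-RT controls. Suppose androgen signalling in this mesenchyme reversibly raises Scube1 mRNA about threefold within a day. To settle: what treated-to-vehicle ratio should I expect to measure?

I'll start with the hormone, since the ratio depends on the vehicle cultures really being unstimulated. Newborn males have circulating testosterone, so some will arrive in the tissue, partly as receptor-bound dihydrotestosterone. Could that hide the response? It would have to keep the receptors substantially occupied for four days. But these tiny organs sit in a vastly larger volume of serum-free medium, with no testis to resupply them. Bound hormone dissociates over hours, then diffuses out or is metabolised, and medium changes remove it. Since the induction is reversible, the transcript made before dissection should decay too. Even a residual 10% of the full response would only reduce the ratio to 3/1.2, or 2.5, and I'd expect less than that.

The added testosterone could stick to plastic or be inactivated, but it also enters the tissue readily and is converted to the more potent dihydrotestosterone. At 10 nM there is ample margin, and neonatal prostate mesenchyme should remain responsive after three days without it.

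Next I follow the mRNA. It is made in mesenchyme, but I extract the whole organ, so epithelial RNA dilutes it. That dilution cancels between treatments unless testosterone changes the tissue proportions. To erase a threefold rise, the mesenchymal share of the RNA would have to fall by two thirds in a day, whereas I'd roughly expect a shift of 10 to 20% at most. Any unresponsive Scube1 from other cells, such as endothelium, would trim the ratio a little further. Losses during extraction and reverse transcription should affect both arms alike and are normalised by the stable reference, while the no-RT controls cover genomic DNA.

So I expect a treated-to-vehicle ratio of about 3, perhaps slightly under, with 2.5 to 3 as a rough range. That is about 1.6 cycles earlier after normalisation, and the design should show it as planned.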